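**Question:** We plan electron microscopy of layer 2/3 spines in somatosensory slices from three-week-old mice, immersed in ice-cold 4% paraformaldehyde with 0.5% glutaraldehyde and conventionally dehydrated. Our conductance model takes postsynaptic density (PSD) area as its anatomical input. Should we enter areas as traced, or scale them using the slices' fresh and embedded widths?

**Best answer:** You're inferring living dimensions from processed material, which misleads if the measured structure yields during treatment. Even fixed nuclei contract in sudden acid, for unknown reasons. In your preparation, spine heads can shrink enough to need ×1.22 for diameter and ×1.81 for volume. Labs' results differ, so anyone modelling heads should check them separately against high-pressure-frozen tissue.

Your model, however, uses only the PSD. Under this protocol it keeps its size, plausibly because a protein scaffold resists shrinkage better than watery cytoplasm. Enlarging it to match any contraction of the slice would inflate your conductances. The appropriate factor is ×1, so enter the areas as traced.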